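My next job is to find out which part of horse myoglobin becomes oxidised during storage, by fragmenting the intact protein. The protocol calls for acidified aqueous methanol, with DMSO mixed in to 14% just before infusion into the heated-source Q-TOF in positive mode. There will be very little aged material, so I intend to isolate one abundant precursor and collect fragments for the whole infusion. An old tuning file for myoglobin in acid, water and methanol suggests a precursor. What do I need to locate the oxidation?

Everything depends on getting enough ions through the isolation window, and that old file was made without DMSO. Past about 3%, DMSO lowers the average charge of this unfolded protein in a heated source. At 14% I should expect roughly one to three fewer charges. The suggested precursor could be well down the side of the envelope, and I could spend the aged sample on fragments too faint to place the modification.

Not every lab sees the same shift, so I will measure ours with fresh myoglobin. I need a broad scan, extended further toward high m/z, and three infusions with identical protein, acid and source settings: no DMSO, 14% DMSO, and no DMSO again after a flush. Average charge is Σ(zI)/ΣI, with I the intensity at charge z. A change larger than the gap between the first and last runs means I should choose again.

Then m/z = M/z + 1.007 gives the target, using the haem-free average mass plus 16 for one added oxygen. The aged sample stays in the freezer until the 14% control has settled which charge to isolate.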